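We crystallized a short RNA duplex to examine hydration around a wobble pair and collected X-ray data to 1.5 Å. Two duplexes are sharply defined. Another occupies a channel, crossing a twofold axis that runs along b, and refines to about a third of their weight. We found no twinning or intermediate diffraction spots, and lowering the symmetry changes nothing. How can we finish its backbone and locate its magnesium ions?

The decisive move is to reindex into a tripled cell and assign free-R flags to all its reflections, even those never measured, while keeping your existing flags. REFMAC5 then fills the gaps from the model and disentangles the duplex from its symmetry mate. Your present map superimposes them, so one's phosphate could pass for the other's magnesium.

If packing and symmetry allow the two orientations and a gap to alternate along a, use (3h, k, l) in REINDEX. The matching model has three translated sets of the sharp duplexes and one channel duplex, placed without clashes, all at occupancy 1.

Edit the channel duplex and one sharp set, regenerate the other sets, refine with NCS restraints, and repeat. Difference peaks recur in each third of the cell, so place ions by coordination geometry. Validate the backbone every round, because the map is mostly calculated.

For deposition, fold everything back into the real cell without duplicates, with the channel duplex and its solvent at 0.33, and refine once against the original reflections. Support for this technique is thin, so confirm that R-free and the difference map remain satisfactory.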